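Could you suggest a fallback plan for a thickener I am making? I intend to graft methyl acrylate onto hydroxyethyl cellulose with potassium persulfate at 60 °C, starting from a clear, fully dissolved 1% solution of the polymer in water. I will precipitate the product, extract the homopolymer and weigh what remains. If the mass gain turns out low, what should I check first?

Check the initiator and oxygen first, as you would for any sluggish radical reaction in solution.

The order would be different for oven-dried, mercerized citrus peel cellulose grafted with iron and persulfate. That solid gains only around 2% in mass without a preliminary soak, and more than 80% after a day of stirring in water, so its preparation deserves attention before the atmosphere does. Your hydroxyethyl cellulose is already dissolved. Nothing remains to wet, swell or disperse, and an extra day in water has no job to do.

Make the persulfate solution on the day of use, recheck the dose, and confirm that the liquid itself reaches 60 °C. Remove the inhibitor from the methyl acrylate. Bubble nitrogen through the polymer solution for about 30 min before adding the volatile monomer, then keep a gentle nitrogen blanket over it with a condenser fitted. Hold the extraction and drying constant so that the weights are comparable.

Run your first batch with fresh persulfate under nitrogen, and vary the initiator dose next if the gain is poor.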